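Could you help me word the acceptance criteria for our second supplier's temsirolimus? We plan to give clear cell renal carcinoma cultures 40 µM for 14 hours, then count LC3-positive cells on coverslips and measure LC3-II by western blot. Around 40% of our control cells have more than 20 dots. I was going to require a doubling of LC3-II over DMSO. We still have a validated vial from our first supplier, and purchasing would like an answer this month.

Requiring a doubling could fail perfectly active drug. Your controls suggest high basal flux, where mTOR inhibition can lower puncta and LC3-II by speeding autophagosome removal. That is not established for every line, so first run the validated vial three times independently under your conditions, and take the direction and limits from its ratios to DMSO. Include chloroquine alone, which must cause accumulation, and with each drug. If the validated vial lowers LC3, require a matching decrease that chloroquine prevents, with viable cells and loss of phospho-S6 in the drug-only sample.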